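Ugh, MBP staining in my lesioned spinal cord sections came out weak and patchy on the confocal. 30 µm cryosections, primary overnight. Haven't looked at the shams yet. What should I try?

Look at the shams and spared white matter first, using the same settings. If they are bright and even, your patchiness is probably real demyelination. If they are weak too, try these in order:

- Improve antibody access, since compact myelin is lipid-rich. Use methanol at −20°C for ten minutes, block with 5% serum and 0.3% Triton, and give the primary 48 hours at 4°C. Bright surfaces with a dim center in a z-stack point to this problem.
- If fixation exceeded a day, try citrate retrieval at pH 6 and 80°C for 20 minutes.
- Titrate a fresh antibody aliquot, keeping sections fully covered, since drying causes patches.

If it remains ambiguous, FluoroMyelin on an adjacent section, without methanol treatment, gives you an antibody-independent check.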